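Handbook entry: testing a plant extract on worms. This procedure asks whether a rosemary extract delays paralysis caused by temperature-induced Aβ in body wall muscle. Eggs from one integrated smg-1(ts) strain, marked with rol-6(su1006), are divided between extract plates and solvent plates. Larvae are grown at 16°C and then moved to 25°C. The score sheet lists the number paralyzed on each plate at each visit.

Markers confuse this assay when a Roller strain is compared with an intestinal GFP strain, because Rollers paralyze later with the same Aβ construct. Here all the eggs come from one strain, so the ordinary comparison of extract with solvent is valid. No additional reference strain or correction is needed.

1. Keep the solvent concentration and bacterial food alike on all plates, so that the extract is the only intended difference.
2. Confirm that both groups have reached the third larval stage, and shift them together, because stage at induction affects timing.
3. Count every two hours, beginning 12 to 18 hours later as a pilot indicates, so that you catch the onset.
4. Use three populations totaling over 100 worms per condition, and perform at least three runs to reveal day-to-day variation.
5. Read the time to 50% paralysis from each curve, and report T50(extract) − T50(solvent) for each run. A consistently positive difference means that the extract delays paralysis in this strain.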